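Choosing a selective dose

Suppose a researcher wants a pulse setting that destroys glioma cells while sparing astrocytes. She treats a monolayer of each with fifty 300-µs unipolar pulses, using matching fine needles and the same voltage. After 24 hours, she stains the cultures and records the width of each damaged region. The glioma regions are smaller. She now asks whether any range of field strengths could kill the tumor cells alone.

A selective range exists only if the glioma cells have the lower lethal threshold. Their smaller lesions seem to rule this out, but a day-old lesion reflects recovery as well as killing. Dead cells detach and neighbors repopulate the space, at rates that can differ between cell types. Near a needle, field strength varies roughly inversely with radius, so a border retreating from 0.5 to 0.4 mm adds about 25% to the estimate. That could reverse the ranking of two similar thresholds.

The field itself is also uncertain. Lethal unipolar trains with pulses of about 100 µs or more can sheath a fine cathode in bubbles, redirecting current unpredictably around both electrodes. Using the same needles for both cultures does not guarantee that this error cancels.

The researcher should therefore collect new data. She starts with a 1.2-mm cathode and a 0.5-mm anode, spaced 2.2 mm center to center. She simulates this assembly at 1 V, including the well and liquid depth, to obtain the field per volt, e, about 5 µm above the growth surface.

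Next, she pulses in medium buffered with 25 mM HEPES, adjusting the voltage V until the border lies 0.3–1 mm from the electrode. She stains with propidium at 2–4 hours, allowing temporarily permeable cells to reseal. Because cells may lift near the cathode, she measures the radius r from the anode center, perpendicular to the line connecting the electrodes. Each threshold equals V × e(r). A second voltage should return the same threshold, and a thermochromic sheet under the tips checks for heating.

These precautions have a mixed record across laboratories, and the bubble cutoff is approximate. Anyone using them should inspect the strongest train for gas and stain separate wells of each cell type over 24 hours, selecting the time of the largest lesion after resealing.

If the glioma threshold is lower, the interval between the thresholds is the candidate dose range. It holds only for that pulse duration, number, and rate, and requires its own validation in tissue.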